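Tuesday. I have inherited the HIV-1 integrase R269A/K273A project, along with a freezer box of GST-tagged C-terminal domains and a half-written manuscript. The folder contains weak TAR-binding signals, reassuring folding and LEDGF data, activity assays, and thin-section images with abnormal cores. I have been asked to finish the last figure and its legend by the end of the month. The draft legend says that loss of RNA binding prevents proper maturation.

What else uses those two residues? INI1/SMARCB1 does, and this mutant loses it about as badly as it loses RNA, with the INI1 defect also seen in cells. LEDGF binds elsewhere, so that reassuring panel tells me nothing here.

My figure needs the two partners side by side. I will make the His-SUMO fusion of INI1 183–304, find subsaturating conditions with wild type, and run INI1 and TAR Alpha plates together in roughly 100 mM NaCl. I need W235F to show both interactions kept and W235E to show both lost. Each bar will be (mutant − background)/(wild type − background). Reciprocal competition and a full-length co-immunoprecipitation can follow.

I could defend the word "selective" only if the INI1 bar stayed with wild type and W235F, allowing for scatter. I doubt it will. Could I just remove INI1 from the cells? No, that would impair particle production itself.

The images can stay. For now I will change the legend to say that disrupting a surface shared by RNA and INI1 yields abnormal cores.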